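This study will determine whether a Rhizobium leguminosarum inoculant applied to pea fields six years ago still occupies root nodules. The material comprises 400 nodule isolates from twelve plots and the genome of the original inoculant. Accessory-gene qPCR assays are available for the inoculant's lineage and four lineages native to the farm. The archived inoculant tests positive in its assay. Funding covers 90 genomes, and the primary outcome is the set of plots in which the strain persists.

An isolate will be excluded only when it is clearly assigned to a native lineage. Descendants of the inoculant may have lost its marker while remaining otherwise nearly identical, so discarding negatives could understate persistence.

Existing genomes will be checked for marker loss. Each Ct cutoff will be placed just above the early true-positive cluster, using known positive and negative isolates at similar DNA input. Intermediate values will confer no assignment. Isolates negative for the inoculant marker will be tested for native lineages in descending order of frequency.

Sequencing will be reserved for unassigned isolates of confirmed species and a few excluded controls, with the balance spent on marker positives across plots. If capacity is insufficient, both candidate groups will be sampled and the rest reported as unresolved. Genome-wide distance to the inoculant will define matches.

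Because this marker's loss rate is unknown, we will estimate the missed fraction as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the proportion of sequenced unassigned isolates in the inoculant's lineage. Suspected deletions will be checked in reads.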